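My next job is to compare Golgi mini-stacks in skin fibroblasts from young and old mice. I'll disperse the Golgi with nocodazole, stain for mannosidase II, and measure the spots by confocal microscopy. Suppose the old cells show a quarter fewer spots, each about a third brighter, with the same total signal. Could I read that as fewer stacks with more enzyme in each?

That reading needs every spot to be one stack. In cultured endothelial cells, nocodazole can leave mini-stacks paired, although results aren't consistent across labs. For mouse fibroblasts it is a risk I have to test. With a fraction f of objects paired, signal per object is 1 + f times signal per stack. Going from no pairs to a third paired would give this whole result with the stacks unchanged.

I'll plot unbinned length against integrated intensity for each age, with beads to show the blur. A second cloud at double length and signal would suggest pairs, which I'd confirm by electron microscopy. A narrow cloud of confirmed singles would let my counts stand. A broad smear would mean staying with objects or counting resolved stacks.

For confirmed pairs, I'd try summing max(1, round(L/l)) over object lengths L, calibrating the single-stack length l in these fibroblasts, and dividing total signal by that sum. Its accuracy is unknown, so I'd vary l and the threshold. For now, I would conclude only that old cells have fewer, brighter objects.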